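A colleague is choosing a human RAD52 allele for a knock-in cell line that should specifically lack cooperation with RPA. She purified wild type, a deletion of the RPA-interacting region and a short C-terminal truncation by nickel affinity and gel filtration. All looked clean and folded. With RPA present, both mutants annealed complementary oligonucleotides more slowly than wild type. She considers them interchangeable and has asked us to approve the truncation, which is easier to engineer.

The allele choice should wait until she has compared the same ring form across all three proteins. Recombinant RAD52 can contain open rings of up to ten subunits and closed rings of eleven, which look alike by SDS-PAGE, intact mass and CD. Gel filtration does not reliably resolve them. Closed rings can bind ssDNA about tenfold more weakly and fail to respond to RPA, and either deletion can enrich them. Her mutants could therefore be slow for different reasons. This behavior is not seen in every lab, and few deletions have been examined, so she needs to check her own material.

First, she should run each preparation on Resource S in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl. Open rings come off earlier, but tags and deletions change charge, so electron microscopy class averages must confirm the assignments.

Only where both forms occur should she fit two Gaussians and report the open fraction, f = A₁σ₁/(A₁σ₁ + A₂σ₂), where A is height, σ is width and peak 1 is open.

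To collect each form, she should pause the gradient at the first peak, near 0.28 M for untagged wild type, for five column volumes before continuing. Each pool needs its own gel filtration and a repeat ion-exchange run after storage.

Next comes the decisive comparison of open with open at equal nominal ring concentrations, counting ten subunits each. She should measure annealing in magnesium-containing buffer with and without RPA, using strands near 70 nucleotides because 40-mers miss the stimulation. Strands and RPA should start around 0.3 nM, with rings titrated from below one per strand because excess RAD52 inhibits.

If the truncation recovers, it probably affects ring opening and is the wrong allele for her purpose. A mutant that stays defective is the better candidate, pending a direct RPA-binding test. A shifted ratio alone establishes no cellular function, since closed rings may come from overexpression.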